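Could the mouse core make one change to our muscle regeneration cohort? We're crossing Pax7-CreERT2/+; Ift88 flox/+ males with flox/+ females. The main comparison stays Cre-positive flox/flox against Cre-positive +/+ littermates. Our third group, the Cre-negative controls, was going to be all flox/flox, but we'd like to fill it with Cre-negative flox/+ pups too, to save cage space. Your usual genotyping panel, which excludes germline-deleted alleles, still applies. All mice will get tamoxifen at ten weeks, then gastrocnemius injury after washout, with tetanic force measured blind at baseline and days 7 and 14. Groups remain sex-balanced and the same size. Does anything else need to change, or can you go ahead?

Tamoxifen does more than activate CreERT2. It acts on estrogen receptors and can influence muscle force and recovery, potentially differently in males and females. Every mouse receives it at the same age with a washout, however, and the groups remain sex-balanced. Without Cre, it cannot delete Ift88, so its effects should be the same in flox/+ and flox/flox controls.

The Cre driver can also have effects of its own, through recombinase toxicity or, depending on the construct, altered Pax7 expression. Both arms of the main comparison carry one copy, so those effects are already matched. Changing the composition of the Cre-negative group leaves that protection intact.

The loxP sites could in principle disturb Ift88 expression before recombination, and a mixed control group would be less sensitive to such an effect than a purely flox/flox group. This is the one real cost of the change. It is small, because the sites are intronic and designed to preserve function, some Cre-negative homozygotes remain, and baseline measurements would expose an appreciable pre-existing force deficit. A defect of the unrecombined allele appearing only after injury is conceivable, but nothing here suggests one.

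Breeding through a Cre-positive male raises the possibility of germline recombination, which could put a mouse with a null allele among the apparent controls. The usual panel already excludes these animals. The cross also produces Cre-negative flox/+ pups at one in four, against one in eight for Cre-negative flox/flox, so accepting both triples the eligible controls from the same litters without introducing a different background or rearing environment.

Finally, injury and force testing bring anesthesia, handling stress and mechanical load. These fall equally on all groups, on the same schedule and with blinded measurement, and group sizes are unchanged. The third group therefore still shows how tamoxifen-treated muscle regenerates without Cre, while the effect of Ift88 loss still rests on the Cre-positive littermates.

The core can go ahead with the substitution, and nothing else needs to change.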